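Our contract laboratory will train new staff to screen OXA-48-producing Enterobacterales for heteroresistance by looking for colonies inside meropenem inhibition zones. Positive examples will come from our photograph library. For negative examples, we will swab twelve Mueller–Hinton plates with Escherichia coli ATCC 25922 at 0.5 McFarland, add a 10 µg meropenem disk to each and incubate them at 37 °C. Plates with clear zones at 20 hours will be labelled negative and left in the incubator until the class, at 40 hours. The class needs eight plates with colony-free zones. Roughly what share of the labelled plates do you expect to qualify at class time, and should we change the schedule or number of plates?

Disk diffusion is built around an overnight reading, when the drug gradient has determined where a fresh lawn can grow. Your plates will spend roughly another day warm, so what matters is whether anything inside the zone could both survive and find conditions that allow it to grow by then.

Meropenem does decay at 37 °C, and diffusion flattens its gradient. However, ATCC 25922 is very susceptible, with an MIC of only a few hundredths of a microgram per millilitre. Even spread evenly through about 25 mL of agar, your 10 µg would give 0.4 µg/mL, so several halvings would be needed to lose inhibition. The zone interior starts well above that level, and meropenem kills rather than merely arrests these cells. A rare persister would need the drug to fall far enough, and then need many more hours to form a visible colony. That leaves little opportunity by 40 hours, except perhaps at the margin.

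The features that favour inner colonies in your positive examples are also missing. This strain has no carbapenemase to destroy the drug or increase through gene amplification, and single mutations rarely give it enough resistance to grow well inside a meropenem zone. Drying over 40 hours should be minor on lidded, inverted plates of normal depth. An occasional contaminant or ragged edge could cost you a plate, but you have four spares.

Finally, a 40-hour zone diameter would not be a valid susceptibility measurement, but your trainees only need to see what a colony-free zone looks like.

I expect about 95% of the labelled plates to qualify at class time, usually eleven or twelve. That percentage is a reasoned estimate, but I am confident you will have the eight you need. Keep the twelve plates and the schedule as planned.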